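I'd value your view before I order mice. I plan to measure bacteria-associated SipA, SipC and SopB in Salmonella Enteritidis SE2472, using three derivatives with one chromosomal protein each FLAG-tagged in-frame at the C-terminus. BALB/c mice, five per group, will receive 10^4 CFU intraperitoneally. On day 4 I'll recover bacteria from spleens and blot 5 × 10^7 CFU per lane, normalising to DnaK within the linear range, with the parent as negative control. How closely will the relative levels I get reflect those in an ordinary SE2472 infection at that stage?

If I imagine these blots looking clean and still misleading me, my first suspect is the tag. The parent lane establishes band specificity and DnaK corrects loading, but neither shows that a tagged strain behaves normally. To matter, FLAG would have to change a protein's stability or export substantially, or attenuate the strain enough that day 4 represents a different stage of infection.

I think that is unlikely here. The tag is small, each gene keeps its chromosomal position and promoter, and the secretion signals and chaperone-binding regions lie towards the N-terminus. SipC gives me most pause, because its C-terminal region contributes to translocation and actin interactions. However, these are SPI-1 proteins, whose main role is in intestinal invasion. Intraperitoneal injection bypasses that step, and splenic growth depends much more on SPI-2, so even a partial loss of function should barely change the infection. The spleen counts you need for loading will also reveal any marked attenuation relative to the parent.

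My other suspect is recovery, since DnaK would look fine even if the bacteria secreted or degraded effectors after leaving the spleen. Shifting the pattern severalfold would take appreciable metabolic activity, such as a long warm wait or outgrowth in broth. With prompt, cold processing, I expect little change. Protein already delivered into host cells will be largely lost, but you have defined your target as the bacteria-associated pool.

I would therefore order the mice. I expect the relative levels to be a good reflection of bacteria-associated SipA, SipC and SopB in an ordinary day 4 splenic infection by this route, within the usual precision of immunoblotting. The shared epitope makes the three reasonably comparable, so I would trust severalfold differences while reading little into those of a few tens of percent.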